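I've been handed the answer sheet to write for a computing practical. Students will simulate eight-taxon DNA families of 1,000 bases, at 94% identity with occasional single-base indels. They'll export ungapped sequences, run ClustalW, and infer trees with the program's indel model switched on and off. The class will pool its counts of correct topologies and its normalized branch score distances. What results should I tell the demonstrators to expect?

Assuming the program models indels one base at a time, it matches the generating process in that respect, but a reconstruction step sits between them. A correct model of how data arose needn't be a correct model of those data after processing, especially if the processing alters the very feature it exploits.

Exporting the sequences discards the true columns. ClustalW will rebuild them too compactly, with some unrelated bases stacked together, and the indel model will assign those bases a shared past. If I promised a clear win for modeling indels, demonstrators might mark sound work as wrong.

I couldn't deduce the size of this, and would have guessed that 94% identity was safe. In fact, a topological advantage of roughly a sixth on true alignments can be lost entirely at that similarity.

The sheet will say to expect the indel model to finish level with gaps as missing, or a few percent behind, on correct topologies. A small class sample may show either order. On normalized branch score, it should still be about a tenth better. I'll have the students run both settings on the simulator's true alignments too, which should restore the topological lead, and tabulate the two measures separately.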